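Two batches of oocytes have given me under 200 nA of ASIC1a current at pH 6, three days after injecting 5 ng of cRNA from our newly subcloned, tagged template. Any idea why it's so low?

My best bet is the new template, through either the tag or poor translation. Wild-type ASIC1a should usually give microamps with that dose and timing.

1. The tag or insert may be disrupting function. The N terminus contributes to gating and the pore, and extracellular tags can also impair activation. Sequence the whole plasmid, then remove or move the tag if needed.
2. The cRNA may translate poorly. Check that subcloning preserved the Kozak sequence, globin UTRs and poly(A) tract. Linearize downstream with an enzyme that doesn't cut the new insert, make capped RNA with the correct polymerase, and confirm a single full-length band.
3. The channels may be desensitized. Hold at pH 7.8 for a minute, then step rapidly to MES-buffered pH 5 at −60 mV. Slow exchange or a slightly acidic holding solution can greatly reduce the peak.

Try the third check on your current oocytes today. A large response points to desensitization or shifted pH sensitivity. Then inject 5 ng each of tagged and original untagged cRNA, transcribed in parallel, into one batch.

If only the original works, blot for the tag. Little protein suggests an RNA, translation or stability problem, while plenty suggests trafficking or gating. If both fail, check the transcription reagents and perfusion. The safest fallback is your original oocyte vector with a small C-terminal tag.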